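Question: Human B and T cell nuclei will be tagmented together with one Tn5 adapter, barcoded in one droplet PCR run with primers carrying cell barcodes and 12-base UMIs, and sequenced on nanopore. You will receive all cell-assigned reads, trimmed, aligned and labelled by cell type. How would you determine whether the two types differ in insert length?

Model answer: A batch difference in tagmentation is no concern, because the nuclei share a reaction.

Each strand does have complementary ends, and such ends can pair so that one copies the other. In these libraries, most dual-barcode reads bear the same UMI twice, about 80% on one platform, probably through this folding. They are normal products whose tag copies can correct each other.

To mislead us, the copying would have to change the measured length or decide which reads are counted. It leaves the insert as it was, however, and we receive every assigned read with its tags trimmed off. Whether the UMIs matched cannot change a fragment's aligned span.

The ordinary analysis therefore serves. Deduplicate by cell barcode and insertion coordinates, take each fragment's length from its alignment, and compare per-cell distributions between the types.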